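A marker earns its reputation among the populations on which it was tested, and elsewhere it may select others too.

The standard typing PCR for Listeria assigns serotypes from band patterns. Some strains have gained or lost marker genes and so mimic serotype 1/2b while keeping their own surface antigens. That serotype is overcounted, however often the PCR is repeated.

Similarly, a genetic tag for mouse skin's touch-sensing Merkel cells can light up mostly different cells in the mouth, whose responses to pressure are then misattributed. Both errors are exposed by identifying the selected objects independently.

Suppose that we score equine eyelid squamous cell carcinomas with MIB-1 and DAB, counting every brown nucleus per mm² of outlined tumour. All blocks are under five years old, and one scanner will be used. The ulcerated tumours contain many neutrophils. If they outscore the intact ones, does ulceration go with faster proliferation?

Here colour alone confers identity, as the bands and tag did, and any neutrophils sharing it would be booked as cycling carcinoma cells, exaggerating the association. In canine mast cell tumours, granulocytes often stain weakly and nonspecifically, raising positive density. Their faintness permits a partial remedy without a second marker. In horses this remains a suspicion, so proceed as follows before concluding.

1. Exclude ulcer surfaces and inspect overlays in neutrophil-rich tumour.
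2. If neutrophils are faintly brown, grade nuclei by intensity, initially calling values below 70 strong (0 darkest, 255 lightest).
3. Adjust to reject neutrophils while keeping clearly labelled carcinoma nuclei.
4. Compare strong nuclei per mm², and check their identity by cytokeratin double labelling.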